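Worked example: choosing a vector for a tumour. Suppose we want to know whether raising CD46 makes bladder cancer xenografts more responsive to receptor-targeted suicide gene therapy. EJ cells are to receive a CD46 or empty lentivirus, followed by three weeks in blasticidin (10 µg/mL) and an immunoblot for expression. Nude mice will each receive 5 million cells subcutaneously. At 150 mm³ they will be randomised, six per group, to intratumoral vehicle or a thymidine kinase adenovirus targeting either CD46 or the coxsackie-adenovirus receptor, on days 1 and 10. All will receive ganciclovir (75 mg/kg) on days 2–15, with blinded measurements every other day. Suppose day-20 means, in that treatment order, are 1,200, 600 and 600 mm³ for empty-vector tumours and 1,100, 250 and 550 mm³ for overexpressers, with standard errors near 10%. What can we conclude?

Let's put each tumour type against its own vehicle group. The CD46-targeted virus leaves 600/1,200, or 50%, in controls and 250/1,100, or 23%, in overexpressers. The virus targeting the coxsackie-adenovirus receptor leaves 50% in both. Four means with 10% errors give roughly 20% uncertainty on the 2.2-fold gain, putting it about four standard errors from no effect on a log scale.

Could expression run out before treatment? We have an integrated, selected construct, so cell division won't dilute it. Some silencing is possible over several weeks, but that would shrink the difference we see.

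Could ganciclovir run short, or killing saturate? Kinase appears within a day or two, and dosing covers the first injection for two weeks and the second for five days. Reaching 23% also shows that 50% is no general ceiling on response.

Could overexpressers simply be more fragile? We would then expect a similar gain with the other virus, and we see none. Their vehicle growth differs by only 8%, within error.

We can conclude that raising CD46 makes these EJ xenografts more responsive specifically to the CD46-targeted therapy, roughly halving relative day-20 volume. Better viral entry is the likely explanation, though we haven't measured it. At 250 mm³ against a starting 150, this is strong growth inhibition without net regression.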